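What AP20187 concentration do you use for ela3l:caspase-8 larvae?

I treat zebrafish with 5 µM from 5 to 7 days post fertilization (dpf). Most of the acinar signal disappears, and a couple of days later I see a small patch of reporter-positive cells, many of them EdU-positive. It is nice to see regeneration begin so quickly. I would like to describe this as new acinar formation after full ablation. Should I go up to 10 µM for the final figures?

Keep 5 µM and treat from 7 to 9 dpf. That early dividing patch is what you would expect from incomplete ablation. Your current window falls within rapid developmental growth, when some cells are probably too immature to express the transgene. Doubling the drug would do nothing to them.

After the later treatment, expect essentially no acinar cells and little recovery for about four days, followed by a pickup around days 6–8. Document this at 0, 2, 4, 6 and 8 days after washout, with a 48-hour EdU pulse before each sample. Express volume as a fraction of that in age-matched controls, and use days 2–4 to assess the kill, since debris is still clearing at washout. Back it up with nuclear counts and ela3l and trypsin qPCR. Your double-positive cells should now be nearly absent through day 4. If they are not, shift later again.

For the figures, add a ptf1a reporter. It reveals a few ela3l-negative cells that survive in the pancreatic head. Call them the probable source, as permanent lineage tracing has not confirmed it.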